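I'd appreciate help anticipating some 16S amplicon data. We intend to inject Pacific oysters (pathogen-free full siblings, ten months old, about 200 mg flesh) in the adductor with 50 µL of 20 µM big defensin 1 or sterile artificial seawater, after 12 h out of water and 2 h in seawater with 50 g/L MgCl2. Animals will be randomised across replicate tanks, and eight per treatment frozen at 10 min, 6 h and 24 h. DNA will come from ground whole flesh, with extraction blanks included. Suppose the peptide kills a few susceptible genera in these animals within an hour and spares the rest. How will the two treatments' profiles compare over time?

You would expect a selective loss of the susceptible genera from peptide-treated oysters, with the rest of the community resembling the controls.

Emersion and magnesium chloride could shift the microbiota, but both groups receive them, and the susceptible genera are still present in your scenario. Handling may therefore move both profiles over time without creating or erasing the treatment difference, so compare groups within each time point.

The timing depends on DNA clearance, because 16S sequencing also detects dead cells. At 10 min, the profiles should be essentially indistinguishable, even if killing has begun. By 6 h, the affected genera should be declining as haemocytes and nucleases remove their remains, although the difference may still be partial. It should be clearest around 24 h, provided they have not recolonised from the water.

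The expectation of selective depletion holds, with a lag behind the killing. Spared genera will rise slightly in relative abundance, and overall diversity may barely change unless the targets were abundant, so genus-level comparisons will be most informative.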